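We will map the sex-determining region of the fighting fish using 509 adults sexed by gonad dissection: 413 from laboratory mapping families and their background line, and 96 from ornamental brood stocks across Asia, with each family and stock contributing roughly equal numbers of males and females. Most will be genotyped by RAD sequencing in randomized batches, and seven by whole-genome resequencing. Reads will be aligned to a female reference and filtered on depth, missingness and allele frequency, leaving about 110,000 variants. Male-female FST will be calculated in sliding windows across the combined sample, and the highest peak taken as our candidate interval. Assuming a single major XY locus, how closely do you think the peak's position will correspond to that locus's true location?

Near an XY locus, males carry Y-linked alleles that females lack, so male-female FST rises towards the locus and falls away as recombination breaks the association. Pooling families and stocks raises the question of whether ancestry could produce a competing peak. For that to happen, the sexes would need to be drawn unevenly from genetically different groups. Here every family and stock contributes roughly equally to both sexes, so ancestry differences largely cancel. Relatedness adds some background noise, but with 509 fish this should be far below the signal of a major locus.

About 110,000 variants in a genome of roughly 450 Mb gives an average of one every few kilobases, although RAD markers are clustered. Resolution will depend mainly on recombination and window size. The families will broaden the peak through long shared haplotypes, while the diverse stocks should help sharpen it.

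The highest peak should therefore contain or lie immediately beside the true locus, giving a reliable candidate interval, though its summit need not fall on the causal gene.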